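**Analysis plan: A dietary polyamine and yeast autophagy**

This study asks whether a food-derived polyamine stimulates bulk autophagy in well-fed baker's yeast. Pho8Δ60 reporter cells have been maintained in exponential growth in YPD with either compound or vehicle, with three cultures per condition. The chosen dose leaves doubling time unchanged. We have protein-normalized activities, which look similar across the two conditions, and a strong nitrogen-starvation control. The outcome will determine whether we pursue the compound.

Most analysts would start with a t-test of compound against vehicle. A negative would be inconclusive, because proliferation dilutes activated Pho8Δ60 toward background even at equal growth rates. The starvation control largely avoids that loss.

We will therefore repeat both conditions with 200 mM hydroxyurea to halt division, measuring activity per milligram of protein at zero, four and eight hours. Induction requires a rise with compound while hydroxyurea plus vehicle stays flat. Because this approach is borrowed from one Atg13 mutant, we will verify by phospho-Sch9 blot that hydroxyurea alone leaves TORC1 active.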